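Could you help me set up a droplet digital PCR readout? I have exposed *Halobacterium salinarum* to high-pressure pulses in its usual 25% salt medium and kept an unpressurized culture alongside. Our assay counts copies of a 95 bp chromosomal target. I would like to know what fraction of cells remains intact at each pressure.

Droplets count dead-cell DNA too, and propidium monoazide (PMA) masks it poorly in brine. Transfer cells into 2 M NaCl, 25 mM KCl and 15% sucrose, which keeps live cells intact. Disaggregate their S-layer with 5 mM EDTA for 10 minutes, then apply 50 µM PMA and photoactivate.

Also lengthen your target to about 580 bp. Both changes together should suppress dead signal a thousandfold, whereas short targets give barely tenfold. Divide treated by untreated copies, normalizing to live cells. This extrapolates from one strain's qPCR, so validate with live and killed controls.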